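# Scoring sclerotium formation in *Aspergillus niger*

The laboratory strain *Aspergillus niger* N402 forms sclerotia on all sides of its colonies when malt extract agar contains 1% Triton X-100. The detergent induces them, and six days on plain malt extract agar does not give this response. A comparison of mutants with their parent on plain plates can therefore miss a defect and make the trait seem unmeasurable.

Give this assay its own plates instead of adding Triton to your usual growth medium. Bench experience is that 1% Triton fails on minimal and complete media but works on potato dextrose, oatmeal and Czapek yeast agars. Keep detergent-free plates for ordinary growth and conidiation measurements.

The plating density, temperature and timing below are workable, though not proven best.

1. Prepare malt extract agar with 10 mL Triton X-100 per litre (1% v/v). Doses down to 0.05% also induce sclerotia, but 1% works best in that range. Pour matching plates without detergent.
2. Harvest conidia from seven-day cultures in 0.9% NaCl with 0.02% Tween 80, and filter them.
3. Spread about 25–100 conidia per 9 cm plate, keeping density alike across strains. For example, 100 µL at 250 conidia/mL gives about 25.
4. Include the parent on the same medium batch in every run, because induction varies between strains and experiments.
5. Incubate at 30°C under consistent lighting. Inspect under a stereomicroscope on day 6, and again on day 14 to catch delayed formation.
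6. Record colony size and sclerotia per well-separated colony. Compare each mutant with its parent within each of about three independent runs.

How Triton acts is unknown, and a low score could reflect detergent sensitivity instead of a developmental defect. A mutant's zero is informative only if the parent responded and the mutant grew adequately on Triton. Report the trait as Triton-induced sclerotium formation. It does not demonstrate fertility, since induced sclerotia can lack asci and ascospores.

Most wild *A. niger* strains also respond to some degree on malt extract agar with 1% Triton. The method's performance with developmental deletion mutants or other species is not established.

Before comparing mutants, grow the parent with and without Triton. If only Triton gives sclerotia, proceed. If both do, plain plates may suffice. If neither does, try potato dextrose or oatmeal agar with 1% Triton, and postpone scoring until it responds. If you cannot check first, use malt extract agar with 1% Triton and include the parent.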